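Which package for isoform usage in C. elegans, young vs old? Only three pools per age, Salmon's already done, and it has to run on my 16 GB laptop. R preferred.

Use edgeR's diffSplice (4.6 or later, not the older diffSpliceDGE). It copes with three pools per age and will fit comfortably in 16 GB. Rerun Salmon with --numGibbsSamples 100 unless you already have Gibbs samples or bootstraps.

Import with s <- catchSalmon(paths) and use s$counts / s$annotation$Overdispersion, which allows for ambiguous read assignment. Build a DGEList with gene IDs from the same WormBase release as your index, then run filterByExpr, normLibSizes, glmQLFit, diffSplice and topSplice. Control the FDR at 5%, and prioritise changes in proportion of at least 0.1. Its advantage may not hold everywhere, so check that the t-test P-value histogram is flat apart from a peak near zero.

DEXSeq with stageR is an alternative, following Bioconductor's rnaseqDTU workflow with ~ sample + exon + condition:exon, where "exon" means transcript. Filter with DRIMSeq's dmFilter, requiring a transcript count of 10 and a proportion of 0.1 in at least three samples, and a gene count of 10 in all six. Give it divided counts too, though its transcript calls can remain liberal. If you can't rerun Salmon, use tximport with txOut = TRUE and countsFromAbundance = "scaledTPM", and expect more false positives.

IsoformSwitchAnalyzeR adds switch plots and predicted consequences such as domain loss or nonsense-mediated decay. I'd skip Swish, as three per group gives it few permutations, and satuRn, which tends to detect little at that size.

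Check a PCA first, and view your top hits in each pool. Young and old worms differ in germline and embryo content, so some switches may reflect tissue composition.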